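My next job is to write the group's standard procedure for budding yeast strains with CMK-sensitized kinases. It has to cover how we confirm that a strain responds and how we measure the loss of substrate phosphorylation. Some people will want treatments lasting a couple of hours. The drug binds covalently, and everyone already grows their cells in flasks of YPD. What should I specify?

I can't let "covalent" stand in for "lasting." For Bur1, Ctk1 and Kin28, phosphorylation is down after 15 minutes in a flask and at least partly restored a cell cycle later. I won't assume other kinases stay inhibited either.

For confirming strains, I'll specify threefold dilutions spotted next to the parent on 10 µM CMK and DMSO plates. Agar holds Bur1 and Kin28 strains back for days, and Ctk1 gives small colonies, especially at 16°C. Flask growth is acceptable for Kin28, which arrests in practice, but it can miss Bur1.

Since experience varies across labs, each user should check their own strain and parent by blotting at 0, 15, 60 and 90 minutes at their working density.

The two-hour people can try redosing both strains every 20–30 minutes. That tightens growth arrest at the bench, but I don't know that it holds phosphorylation down, so I'll require a blot.

Our default will be plates for sensitivity, and one 20 µM dose with a 15-minute harvest for phosphorylation.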